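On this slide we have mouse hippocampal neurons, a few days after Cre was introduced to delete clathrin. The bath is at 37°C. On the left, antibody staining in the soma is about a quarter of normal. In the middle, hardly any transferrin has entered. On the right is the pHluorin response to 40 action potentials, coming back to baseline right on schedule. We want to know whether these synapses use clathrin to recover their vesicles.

Look at that remaining quarter. It is too little for transferrin uptake, yet it can keep retrieval almost normal, so the middle panel cannot tell you that we removed enough. Go down to about an eighth and you should expect retrieval to collapse, even in this warm bath. So keep sampling daily until roughly 90% is gone, measure the protein each time, and plot both processes against what remains before you say "independent." Not every lab finds the same thing, so check that curve in your own neurons.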